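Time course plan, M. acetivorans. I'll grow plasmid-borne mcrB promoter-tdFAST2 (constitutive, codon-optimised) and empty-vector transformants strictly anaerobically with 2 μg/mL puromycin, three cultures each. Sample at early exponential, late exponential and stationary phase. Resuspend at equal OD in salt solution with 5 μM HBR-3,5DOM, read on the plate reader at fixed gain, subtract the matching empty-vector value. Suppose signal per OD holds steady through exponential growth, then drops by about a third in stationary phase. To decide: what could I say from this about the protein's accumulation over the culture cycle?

Let's follow a cell from the culture tube to the plate. It leaves its medium, loses its substrate, perhaps meets air, and takes up fluorogen. Methanogenesis and protein synthesis largely stop, but the tdFAST2 already made remains. It needs neither oxygen nor energy to fluoresce, and binding is rapid, so a prompt reading should reflect the protein present at harvest.

Could the transfer treat stationary cells differently? M. acetivorans has a fragile protein coat and can lyse in dilute buffer. To create our drop, we would need to lose about a third of the reporter selectively from the stationary samples. That is unlikely with gentle handling in salt solution matched to the medium, particularly as any protein released after the final resuspension stays in the well and still binds dye.

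Next, the cell's own fluorescence changes with growth phase and oxidation, chiefly through F420. However, we read this fluorogen at about 520 nm excitation and 600 nm emission, well away from that cofactor, and subtract empty-vector cells of the same phase. Any remaining error should be far below a third of a strong mcrB-driven signal.

Finally, stationary cells may change size or clump, altering how much biomass an OD unit represents. Explaining the whole drop would require about 50% more scattering per unit biomass. A modest shift is plausible, but one that large is unlikely in a well-dispersed suspension.

We can therefore say that functional tdFAST2 per OD stays steady during exponential growth, with production keeping pace with biomass, and is about a third lower in stationary phase. The protein is present throughout and does not keep building up relative to biomass. We should express this per OD, and leave open whether reduced synthesis, turnover or plasmid copy number causes the decline.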